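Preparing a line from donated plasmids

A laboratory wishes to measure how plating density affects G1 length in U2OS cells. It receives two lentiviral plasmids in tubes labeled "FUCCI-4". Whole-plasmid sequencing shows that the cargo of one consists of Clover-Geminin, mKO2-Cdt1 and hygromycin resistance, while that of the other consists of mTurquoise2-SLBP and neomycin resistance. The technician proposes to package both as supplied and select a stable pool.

The proposal is sound. FUCCI-4 plasmids warrant editing when the SLBP vector also encodes H1-Maroon1, a histone fusion that, on limited evidence, can slow U2OS proliferation when stably expressed from a lentivirus. Sequencing shows that this pair lacks the fusion, and the three reporters present are enough to distinguish G1, S and G2. Package the vectors separately, transduce with both, and select with G418 and hygromycin at doses set by kill curves. As with any new line, compare its growth with that of parental cells before timing phases.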